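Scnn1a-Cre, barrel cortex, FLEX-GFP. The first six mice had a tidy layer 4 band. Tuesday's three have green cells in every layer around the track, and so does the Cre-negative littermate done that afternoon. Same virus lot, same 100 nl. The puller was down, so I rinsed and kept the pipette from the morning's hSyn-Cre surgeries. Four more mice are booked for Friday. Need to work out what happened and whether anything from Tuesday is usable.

Almost certainly hSyn-Cre carried over in the pipette. Rinsing doesn't clear AAV from glass, and very little Cre is needed to flip FLEX-GFP in any neuron that gets both viruses. That explains the label in every layer and the green Cre-negative littermate. Leaky virus is a distant second, since the same lot and volume gave six clean brains, and a genotyping error would still have given a layer 4 band.

None of Tuesday's three is usable for anything that depends on layer 4 specificity. Even green cells within layer 4 could be Scnn1a-negative, and I can't assign axons to a source. I'll keep them for checking coordinates or practicing staining, and log the exclusion. The morning's hSyn-Cre mice should be fine, provided the pipette was fresh for them.

The thing that could spoil Friday is the FLEX-GFP aliquot. If I loaded from it with that pipette, it now contains Cre virus too, so it gets discarded along with any other tube or diluent the tip touched. I'll also replace the oil, clean the plunger and holder with a disinfectant effective against AAV (fresh 10% bleach where the parts tolerate it, then plenty of water), and swap any seals or tubing that could have seen virus.

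Friday's four can go ahead at 100 nl with an unopened aliquot and new pipettes. I need to borrow a puller or get pre-pulled glass beforehand, with spares. If I can't, I'll move the surgeries. From now on, each pipette sees one virus, and Cre gets injected last.

The cleanest check is to add one Cre-negative littermate on Friday, with the same expression time and imaging settings as before. It should be essentially blank. Staining Tuesday's negative for Cre is quicker and would confirm carryover if positive, though trace Cre could easily be missed. If the new control is also broadly green, I'll suspect the stock and test a fresh lot before using more mice.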